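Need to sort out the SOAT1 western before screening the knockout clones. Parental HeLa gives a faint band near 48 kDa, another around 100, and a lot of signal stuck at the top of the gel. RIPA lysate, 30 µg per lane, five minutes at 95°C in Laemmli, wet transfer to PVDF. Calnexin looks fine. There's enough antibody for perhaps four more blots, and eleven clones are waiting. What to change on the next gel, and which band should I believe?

Stop boiling the samples. SOAT1 is a very hydrophobic membrane protein that aggregates at 95°C, which explains the signal at the top even though calnexin looks fine. The 48 kDa band is your best bet, since SOAT1 runs near 50 despite its predicted 65 kDa. The 100 kDa band could be a dimer or nonspecific.

1. Start from unboiled lysate, made with protease inhibitors and cleared by centrifugation. Existing aggregates won't reliably redissolve.
2. Add Laemmli to a final 2% SDS with 50 to 100 mM fresh DTT, and keep the 30 µg load.
3. Run one small test on a 10% gel, comparing parental lysate held for 30 minutes at room temperature, held for 30 minutes at 37°C, and boiled. Add two clones at 37°C. Without boiling, the top signal should fade and the 48 kDa band strengthen. Bands that vanish in a clone are very likely SOAT1.
4. Run all eleven clones, parental and ladder on one 15-well gel using the best condition.

If the signal stays weak, load a crude membrane fraction. If the bands remain ambiguous, check them against SOAT1 siRNA in parental cells. Confirm your chosen clones by sequencing.

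To stretch the antibody, incubate in a sealed bag and save the diluted primary at 4°C with 0.02% azide. It will usually do two or three blots.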